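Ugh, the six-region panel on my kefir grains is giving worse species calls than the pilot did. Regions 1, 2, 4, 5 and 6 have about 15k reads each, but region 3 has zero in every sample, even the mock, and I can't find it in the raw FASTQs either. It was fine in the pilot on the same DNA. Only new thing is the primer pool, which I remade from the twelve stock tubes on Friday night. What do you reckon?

My bet is that one of the region 3 primers got left out on Friday, or another tube went in twice in its place. Losing either primer kills that amplicon in every sample, and its absence from the raw reads rules out the analysis. The species calls probably suffered because that region helped separate your closely related lactic acid bacteria. Less likely, one stock was wrongly diluted, pipetted before it had fully thawed and mixed, or has gone off.

To check, run the region 3 pair alone on the mock, straight from the stocks, with a no-template control and a working pair alongside. A band of the right size points to the pool, so remake it. No band, while the other pair works, means reordering both region 3 primers. Any leftover pilot pool makes a handy positive control.

When you remake it, thaw, vortex and spin all twelve stocks, check their concentrations against the pilot recipe, and move each tube to a second rack as you add it. Confirm all six regions by sequencing the mock, since similar-sized products overlap on a gel, and freeze single-use aliquots.

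Then I'd rerun the full panel on the same DNA. If DNA is short, sequence region 3 alone and add those reads, provided your pipeline normalises each region separately and the mock matches the pilot.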